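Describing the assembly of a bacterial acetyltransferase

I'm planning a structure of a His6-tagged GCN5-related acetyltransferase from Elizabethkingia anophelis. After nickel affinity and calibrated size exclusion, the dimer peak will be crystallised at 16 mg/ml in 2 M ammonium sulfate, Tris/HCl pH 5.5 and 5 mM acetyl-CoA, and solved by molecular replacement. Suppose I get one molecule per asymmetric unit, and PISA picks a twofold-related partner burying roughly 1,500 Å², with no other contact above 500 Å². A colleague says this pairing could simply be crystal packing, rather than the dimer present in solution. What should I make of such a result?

One molecule per asymmetric unit is entirely compatible with a dimer. A symmetric homodimer often sits with its own twofold axis on a crystallographic one, so that symmetry generates the second subunit.

Your colleague is right that packing can also produce twofold contacts, so consider what that would require here. You are crystallising material that already runs as a dimer. For the PISA pairing to be an artefact, the real dimer would have to be held together by one of the contacts below 500 Å², or else come apart in the drop and be replaced by a different, extensive pairing. Contacts that small are typical of packing and would rarely hold a dimer together through the dilution of a sizing column. Dissociation is also unlikely, since protein at 16 mg/ml and concentrated ammonium sulfate generally favour association, and pH 5.5 is only mildly acidic.

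By contrast, roughly 1,500 Å² is a reasonable interface for a stable dimer of a protein this size, and dimers are common in the GCN5-related family. The assignment would be doubtful if two interfaces were similar in area or the protein ran as a monomer, but neither applies.

You should therefore take this pairing as the solution dimer with good confidence. Report that the enzyme is a homodimer by size exclusion, with its subunits related by a crystallographic twofold axis and an interface of about 1,500 Å².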